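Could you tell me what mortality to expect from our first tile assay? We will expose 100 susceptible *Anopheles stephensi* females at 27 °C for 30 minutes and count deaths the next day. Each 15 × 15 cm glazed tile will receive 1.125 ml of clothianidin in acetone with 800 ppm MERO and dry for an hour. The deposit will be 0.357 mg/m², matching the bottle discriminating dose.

You have matched the quantity of active ingredient, but yours is one that needs assistance from a second substance. With mixtures like that, performance in one setup can be a poor guide to performance in another, because the arithmetic says nothing about how well the partnership works there.

Pyrethroids in plain acetone behave much alike in bottles and on tiles. MERO-dependent compounds lose roughly 10- to 200-fold in potency, and no one has established why. Under your conditions, killing half the mosquitoes takes something like 50 mg/m², over a hundred times your deposit. Expect almost no deaths, and a susceptible colony that looks highly resistant.

More MERO helps far more on tiles than in bottles. At 2000 ppm the LC50 falls to around 1 mg/m², though that still leaves most mosquitoes alive at your dose. These numbers rest on little evidence, but they tell you that both ingredients need adjusting.

Begin by exposing the colony to 2000 ppm MERO alone. If it is tolerated, use it for every dilution. Keep your volume and timings, and test clothianidin from 500 to about 0.006 mg/m² in fivefold steps. Add doses where mortality climbs, and confirm nearly complete kill on independently prepared batches. Twice the LC99.9 then gives a provisional discriminating dose, which you divide by 50 to get the coating concentration in mg/ml.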